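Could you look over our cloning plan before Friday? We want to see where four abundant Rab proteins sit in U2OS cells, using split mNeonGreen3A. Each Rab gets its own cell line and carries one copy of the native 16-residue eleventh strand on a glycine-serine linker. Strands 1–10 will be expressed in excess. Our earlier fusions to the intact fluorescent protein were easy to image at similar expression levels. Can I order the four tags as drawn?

Yes, order them with the native strand. That strand needs redesign when it is repeated within one chain, where neighboring copies probably stick together and become unavailable to the large fragment. Each of your proteins carries just one copy, so there are no neighboring repeats and no reason to trim the tail or add charges. Expect brightness close to that of your intact fusions. Keep strands 1–10 in excess, use cells expressing only that fragment to measure background, and confirm that each Rab localizes as it did before.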